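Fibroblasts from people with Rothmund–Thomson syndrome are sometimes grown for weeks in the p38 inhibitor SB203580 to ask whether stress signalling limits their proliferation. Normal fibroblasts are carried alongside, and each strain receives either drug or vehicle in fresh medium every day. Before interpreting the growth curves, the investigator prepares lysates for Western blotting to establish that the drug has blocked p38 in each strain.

The customary test is loss of phospho-HSP27 (Ser82), but kinases outside the p38 pathway can also phosphorylate this site. In Rothmund–Thomson fibroblasts the band can stay undiminished while p38 is blocked, even though it falls in normal cells.

Read inhibition at MK2, the direct substrate of p38. Harvest paired vehicle and drug cultures while they are young and cycling, resolve the 45–50 kDa region well, and probe for total MK2. The vehicle lane should contain a doublet whose upper band is the phosphorylated, activated kinase. Inhibition is confirmed when the drug removes that band and leaves the lower one. A vehicle lane without a doublet is inconclusive, while an upper band that survives treatment calls for a check of the drug and dosing.

If the upper band disappears but phospho-HSP27 persists, do not raise the dose. This persistence is unexplained, and the evidence for it is limited, so compare both readouts in your own strains and rely on phospho-HSP27 only where it follows MK2.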